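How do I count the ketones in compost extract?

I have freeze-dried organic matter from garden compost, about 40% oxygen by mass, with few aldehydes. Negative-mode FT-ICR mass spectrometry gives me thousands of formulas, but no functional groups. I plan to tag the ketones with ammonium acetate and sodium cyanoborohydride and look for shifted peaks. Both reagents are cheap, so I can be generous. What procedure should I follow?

Best answer: Find the right dose first, because this reductive amination peaks at an intermediate amount of reagent. Five times the best dose can roughly halve the nitrogen-containing signal, leaving a spectrum that looks underdosed. The cause is unknown and the evidence is narrow, so locate the peak for your compost.

1. Calculate millimoles of oxygen as sample milligrams times oxygen mass fraction, divided by 16. Your 2 mg portion contains 0.05 mmol.
2. Dissolve it in 1 mL of anhydrous methanol under argon, without molecular sieves. Add 10 equivalents of ammonium acetate (0.5 mmol), then 2 of cyanoborohydride (0.1 mmol) after 30 minutes.
3. Run 2/0.4 and 50/10 equivalents alongside, with replicate reagent-free controls.
4. Stir for 48 hours at room temperature.
5. Evaporate, then redissolve at pH 2 in a fume hood, because hydrogen cyanide can evolve. Purify by solid-phase extraction and record the spectra.
6. Choose the dose at which both extracted nitrogen and the nitrogen-containing share of signal peak. Check that newly appearing formulas overwhelmingly contain nitrogen.
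7. Search for gains of 1.0316 Da per ketone, for up to three ketones. Ordinary reagent is fine for this. Nitrogen-15 gives 2.0287 Da and is needed for NMR confirmation.
8. Accept a product when its product-to-precursor intensity ratio exceeds the control ratio times a threshold. Start near 1.5 and raise it until control-versus-control detections are below 1% of treated-versus-control detections.

Expect incomplete reaction even at the best dose. If you need more conversion, extend to 168 hours at that dose, accepting lower carbon recovery and only modestly more ketone-bearing ions.

Report an approximate lower bound, since surviving precursor peaks can contain both unreacted ketones and ketone-free isomers. Aldehydes also react, so calling the result ketones depends on their scarcity in your extract.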